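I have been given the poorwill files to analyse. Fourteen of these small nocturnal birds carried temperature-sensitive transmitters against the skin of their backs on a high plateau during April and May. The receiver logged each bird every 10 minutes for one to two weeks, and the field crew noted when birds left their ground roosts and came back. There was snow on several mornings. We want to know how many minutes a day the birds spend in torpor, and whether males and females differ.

Above all, I need a reference temperature for each bird that comes from times when it was really warm. I will pool its valid, calibrated readings from the whole deployment, take the 80th percentile, and draw that value across its trace to see whether it runs through the warm stretches.

The mode would be easier, but a poorwill that sits out a snowstorm may have its commonest reading deep in torpor. The last reading before it leaves at dusk is also suspect, since skin can still register cold at departure. Either could pull my threshold down and erase real bouts. I would trust departure readings only if warm plateaus reliably preceded them.

My cutoff will be the percentile minus 3°C, so 38°C would give 35°C. Two or more consecutive readings below it make a bout. A day runs from the final return to the roost until the next departure, or midnight to midnight if the bird stays put overnight. After discarding days with over 60 minutes missing, I will total each day's bout minutes and note its lowest reading.

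The plots matter because this only works when more than about a fifth of a record is warm. An implausibly low cutoff, or a long cold spell labelled normal, means it has failed. I will also compare cutoffs between the sexes, since uneven failure could distort the difference we are after.

Affected birds stay in, with their durations marked as lower bounds. I will rerun without them, with a higher percentile, and with other margins, then see whether daily minima tell the same story. These precautions are untested, and no percentile helps a bird that never reads warm.

The two constants are borrowed from bat work and lack physiological validation. Skin can be several degrees off core temperature, so a firm poorwill threshold would need simultaneous core or metabolic measurements.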